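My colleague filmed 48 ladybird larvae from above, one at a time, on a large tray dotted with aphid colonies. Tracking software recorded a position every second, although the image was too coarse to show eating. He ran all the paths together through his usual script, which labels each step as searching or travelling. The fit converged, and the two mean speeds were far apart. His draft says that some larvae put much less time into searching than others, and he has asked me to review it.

Refit all the paths together with a hidden Markov model containing focused search, broad search and transit, and compare it with a two-state fit before claiming any difference in effort. Larvae may turn tightly inside a colony and loop widely around it. Your two labels can put those loops into travel, penalising the widest searchers most. Convergence and distinct speeds offer no protection against this.

Assign motionless spells and tracking failures to their own known states. Give both models gamma step lengths, wrapped Cauchy turns with mean zero and roughly 25 random starts. Broad search is the state with intermediate steps and persistence.

Next, plot the distributions and colour the paths under each model. If loops formerly called travel acquire the new label and only quick, straight runs remain, keep three states. If the label forms no sensible pattern, your two stand. Do not let BIC decide, as it leans towards more states. Also check whether broad search links the other two in the transition matrix.

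Finally, list focused, broad and total search for every larva, and see whether your differences persist. Since eating was invisible, call this putative foraging.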